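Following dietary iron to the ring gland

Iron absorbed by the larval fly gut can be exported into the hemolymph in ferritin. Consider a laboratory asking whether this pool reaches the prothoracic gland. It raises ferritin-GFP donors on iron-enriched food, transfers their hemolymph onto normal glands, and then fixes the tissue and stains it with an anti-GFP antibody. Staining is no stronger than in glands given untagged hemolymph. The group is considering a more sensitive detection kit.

Greater sensitivity addresses only one of two possible problems. Tagged ferritin carries about a thousandth as much label per iron atom as tagged transferrin, so a useful dose may be invisible. However, surface GFP may also prevent uptake, and no kit can amplify protein that never entered. Which problem applies is unknown.

Measure what the iron does instead.

1. Replace normal recipients with gland-specific AGBE knockdowns. This step matters most, because these glands are functionally short of iron yet retain the trafficking needed to acquire it.
2. Keep brain-ring gland complexes for 24–48 hours in Schneider's medium, alone or with untagged hemolymph from iron-supplemented or iron-chelated donors. Use fat body co-culture as a positive control.
3. Score delivery as a decline in both ultraviolet-excited red fluorescence and Alas mRNA compared with medium alone. Quantitative PCR reveals modest changes that images miss.
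4. Repeat with free ferric ammonium citrate and with hemolymph from validated transferrin-1 knockdowns.

Recovery that depends on donor iron, continues without transferrin, and is not mimicked by the iron salt supports ferritin as a source. It does not demonstrate that healthy glands endocytose it.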